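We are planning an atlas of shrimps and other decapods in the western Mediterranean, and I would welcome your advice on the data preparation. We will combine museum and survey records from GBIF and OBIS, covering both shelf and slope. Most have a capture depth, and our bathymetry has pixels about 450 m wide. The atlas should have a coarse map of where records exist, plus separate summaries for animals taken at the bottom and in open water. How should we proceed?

Treat the two products separately. Your coarse coverage map needs only positions, so build it without filtering on pixel depth.

The habitat summaries need more care. The obvious approach is to throw out captures deeper than the mapped bottom. In pooled records from northern European seas, with pixels of roughly 100–500 m, that costs about half of the records with a depth. A single pixel value stands for uneven ground, so even a correct record can be rejected. Results differ between labs, and that fraction is not established for the Mediterranean, so your first task is to measure it.

1. Select a random sample of your records that have capture depths. Sort it into known bottom-dwelling taxa and other taxa, and count each before and after the pixel comparison. A large loss from either group tells you that the filter goes well beyond light cleaning.
2. In the full dataset, split the region at a meaningful contour, such as 500 m. Exclude captures reported deeper than this but located on its shallow side.
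3. Look up the pixel for every remaining capture, and compare the depths with allowance for the reported accuracy. Do this even if the contour caught almost nothing. A capture reported at 90 m over a 60 m pixel clears the contour automatically.
4. Class each capture as planktonic if it is above the bottom, benthic if it is at the bottom, or below the seafloor if it is too deep even with that allowance.
5. Flag the below-seafloor captures and keep them in the atlas database, while omitting them from the two habitat summaries.
6. Give the number lost at the contour and the number lost at the pixels on separate lines of your methods.

Run the sample count before you promise species-level summaries, and set the scope of the atlas by what it shows.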